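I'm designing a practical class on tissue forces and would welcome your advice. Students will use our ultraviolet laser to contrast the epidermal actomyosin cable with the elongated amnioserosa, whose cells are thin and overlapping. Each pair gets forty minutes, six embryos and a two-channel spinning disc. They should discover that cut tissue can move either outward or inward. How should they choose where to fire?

Beginners will aim at the clearest line and assume that nothing else was cut. In any shallow specimen, though, the beam can reach structures under that line, and an unnoticed second injury confuses the interpretation.

Amnioserosa nuclei often extend beneath junctions. Hitting one is associated with outward movement in a tissue that otherwise moves inward, although the reason is unknown. A pair with few embryos could conclude that both tissues are tensed and miss your contrast.

Supply embryos with cadherin-GFP and histone-RFP. Have students scan from the junctions down through the nuclei just before firing, then choose a spot with none below, checking adjacent cells too. Give them a clearance from your own pilot cuts. Afterwards, another pair should score fresh nuclear images without knowing which way the tissue moved. Record hits separately, and exclude that explanation before calling any outward amnioserosa cut tension.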